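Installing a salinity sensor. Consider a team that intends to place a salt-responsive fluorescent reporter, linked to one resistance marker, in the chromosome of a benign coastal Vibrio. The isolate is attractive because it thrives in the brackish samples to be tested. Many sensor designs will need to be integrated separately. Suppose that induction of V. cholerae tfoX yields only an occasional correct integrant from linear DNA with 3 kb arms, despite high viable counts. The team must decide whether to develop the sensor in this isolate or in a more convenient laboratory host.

The choice of host should wait until the isolate has been tested with qstR and tfoX expressed together. Occasional integrants show that DNA uptake works, but they may understate its capacity, since QstR is also required and can be limiting. In that circumstance co-expression can improve the yield by a factor of more than a hundred. The evidence for so large a benefit is narrow, which is why the decision rests on a paired test.

Equip the isolate with an IPTG-inducible plasmid carrying both genes, such as pCS32. The tfoX gene must stay, for qstR alone produces hardly any transformants. Grow independent cultures of this strain and the tfoX-only strain at 30°C in LB supplemented with 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl, trying 100 μM IPTG first. Transform with 300 ng linear sensor DNA in 28 g/liter Instant Ocean, and include no-DNA and strong-transformer controls. Express results as resistant colonies divided by viable cells, treating empty plates as below detection.

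A large improvement calls for co-expression, as does being unable to run the comparison. High frequencies in both strains call for tfoX alone.

When both frequencies are low, examine quorum sensing. Cure a copy of its tfoX plasmid, introduce PluxCDABE-gfp, dilute 1:5,000 and shake overnight at 30°C. Read GFP/OD600 beside a quorum-proficient strain. Given a low signal and an intact LuxR-type regulator, delete luxO and retest with tfoX induction. Given a normal signal, expect nothing from the deletion.

When neither strain yields colonies, or the preceding measures fail, measure competence transcripts with and without inducer. Normal induction makes the nuclease Dns the next thing to examine. Broadly failed induction could reflect either the host or the borrowed TfoX, so try the isolate's native tfoX.

The team should build its sensors in the coastal isolate under the first condition that gives dependable integration, and turn to the laboratory host if none does.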